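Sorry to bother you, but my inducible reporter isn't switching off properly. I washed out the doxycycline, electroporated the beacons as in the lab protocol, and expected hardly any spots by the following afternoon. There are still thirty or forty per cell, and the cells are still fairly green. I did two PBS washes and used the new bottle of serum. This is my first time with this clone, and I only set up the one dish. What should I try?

It may well be switching off normally, and you just looked too early. Ordinary GFP has a half-life of about a day, so green cells are expected the next afternoon. The spots are more informative, but a stable mRNA can also last that long, and two quick washes often leave enough doxycycline in the cells and on the plastic to keep transcription going.

The other possibilities are false spots from beacon that has degraded or collected in vesicles overnight, tetracycline in the new serum, and a leaky clone. Check now whether the bottle is labeled tetracycline-free or tested, and ask whether it is the lot the lab has used before. If you still have the dish, change the medium and look again over the next two days.

Next time, wash three times, trypsinize into a fresh dish, and change the medium again after three or four hours to remove doxycycline that has leached out. Use serum known to work with this system. Set up washout dishes for 24, 48 and 72 hours, alongside cells kept in doxycycline, never-induced cells in each serum, and parental cells without the reporter. Load the beacons at the same interval before each imaging session, ideally 30 minutes to 5 hours, since labeling falls off overnight and bound probe may itself prolong an RNA's life. If your protocol uses more than about 1 µM of a 2′-O-methyl beacon against a 3′-UTR array, which raises expression in some lines, also compare 0.4 to 0.8 µM and a no-probe electroporation by RT-qPCR.

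If parental cells also show thirty or forty spots, you are counting background, so reduce the beacon dose and recheck the threshold. If never-induced cells light up only in the new serum, change the serum. If they do so in both while parental cells are clean, the clone is leaky and I'd try another. If those controls are clean and the washout counts keep falling, you just need more time or less doxycycline at induction.

Save a pellet from each condition so RT-qPCR can settle any doubt. Also look for a bright nuclear spot at the transcription site, because its disappearance is often the earliest sign that the promoter is off.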